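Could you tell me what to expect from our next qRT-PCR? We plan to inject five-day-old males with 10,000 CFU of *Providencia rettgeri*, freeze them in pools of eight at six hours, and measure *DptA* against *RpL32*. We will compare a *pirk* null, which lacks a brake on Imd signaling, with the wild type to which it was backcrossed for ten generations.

Genetic background is the usual worry, but your backcrossing largely deals with that. I would look instead at your hope of seeing an increase on top of an already strong response. A readout near its upper limit gives much the same value however much harder it is driven. Your infection probably takes *DptA* to such a limit, although that explanation is unproven, so the genotypes may look identical and you could wrongly doubt the mutant.

Six hours after this dose, Diptericins can completely miss the loss of an Imd negative regulator, whereas *Attacin D* (*AttD*) reveals it. Make *AttD* your primary readout, express it relative to infected wild type, and include unchallenged flies of both genotypes. Labs' results are mixed, so check that it really does rise in your null. If you change the stimulus, recheck its dependence in *Relish* and *spätzle* mutants, because added Toll input can hide regulators that restrain only Relish-driven transcription.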